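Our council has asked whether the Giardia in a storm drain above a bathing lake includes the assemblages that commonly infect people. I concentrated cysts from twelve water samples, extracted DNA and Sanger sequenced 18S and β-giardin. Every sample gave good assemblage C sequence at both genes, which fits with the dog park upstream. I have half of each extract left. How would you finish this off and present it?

Your results establish dog-adapted Giardia, but leave A and B undetermined. A drain pools cysts from many hosts, and PCR can amplify one assemblage so preferentially that the trace looks pure. Agreement between your assays offers little protection, because both often miss B.

Begin by spiking A and B DNA separately into C-containing drain extract, at equal and minority proportions. Test these with your current assays, glutamate dehydrogenase and, if available, assemblage-specific PCRs. This matters because evidence for the pattern is limited and comes from pet faeces, so your water and primers may behave differently.

Next, run all twelve unspiked extracts through a panel that recovered both. List every assemblage from every locus. One reliable A or B result makes a sample positive, however many loci say C. Repeat unexpected findings with blanks.

Use "none detected" only where the assays covering both worked. Wherever those failed, retain "undetermined". Give the council the positive count as a minimum, together with the unresolved count, and explain that detecting DNA does not show that bathers have been infected.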